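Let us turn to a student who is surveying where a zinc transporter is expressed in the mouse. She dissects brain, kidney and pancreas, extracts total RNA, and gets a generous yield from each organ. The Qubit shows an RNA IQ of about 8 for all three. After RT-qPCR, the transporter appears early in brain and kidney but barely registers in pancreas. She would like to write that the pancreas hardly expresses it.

She cannot say that yet. Pancreas is loaded with RNase, and a dye score can remain high after RNA has become too broken to amplify properly. She needs to see the fragment sizes, so she should run all three extracts by electrophoresis. She wants similar RNA integrity numbers, ideally seven or better, and should recollect anything under five. Our evidence about IQ is narrow and comes from pig islets. To trust it in mouse pancreas, she must show that it tracks electrophoresis and reference-gene Ct from intact samples through to severely degraded ones.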